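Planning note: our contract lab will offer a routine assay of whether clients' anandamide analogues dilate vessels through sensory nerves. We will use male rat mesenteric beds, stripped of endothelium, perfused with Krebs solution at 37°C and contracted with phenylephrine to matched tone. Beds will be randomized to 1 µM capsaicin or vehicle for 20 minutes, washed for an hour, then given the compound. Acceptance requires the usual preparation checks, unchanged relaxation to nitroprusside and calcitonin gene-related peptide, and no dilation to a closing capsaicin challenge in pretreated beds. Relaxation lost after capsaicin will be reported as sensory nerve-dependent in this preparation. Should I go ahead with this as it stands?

I need the loss of relaxation after capsaicin to reflect disabled sensory nerves, so I have to consider what else twenty minutes of capsaicin could change. It could impair the smooth muscle or alter its contraction, making any dilator look weaker. However, 1 µM is below the range where nonspecific vascular effects usually become troublesome, the washout lasts an hour, tone is matched, and nitroprusside relaxation must be unchanged. That covers a general loss of dilator capacity.

Capsaicin also releases a large amount of calcitonin gene-related peptide, which could leave its receptors desensitized in the pretreated beds alone. Requiring an unchanged response to the applied peptide tests this directly. Time, solvent and perfusion-related deterioration are shared with the randomized vehicle beds, and removing the endothelium from both groups excludes it as a source of the difference.

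The nerves might recover during washout, but the closing capsaicin challenge would reveal that. An analogue could itself desensitize surviving fibers and make that challenge look cleaner than it should. Even so, surviving fibers would preserve relaxation to the compound, so they could not create the loss that I would report as nerve dependence.

I also wonder about analogues that act at cannabinoid receptors or directly on muscle. Direct relaxation should survive pretreatment, while an action through any receptor on the capsaicin-sensitive nerves would properly count as nerve-dependent. Capsaicin could desensitize TRPV1 on smooth muscle too, but activating that channel favors constriction, so its loss would not explain a vanished dilation. The report does not name a receptor, and its restriction to this preparation avoids claims about females or intact vessels.

I see no remaining risk that materially threatens the stated conclusion, so I will go ahead with the assay as it stands.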